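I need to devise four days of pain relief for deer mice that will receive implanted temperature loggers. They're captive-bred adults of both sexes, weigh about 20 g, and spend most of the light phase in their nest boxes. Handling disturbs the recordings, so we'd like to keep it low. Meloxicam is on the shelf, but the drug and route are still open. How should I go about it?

Medicating food or water would spare the handling, but would tie dosing to the animals' waking hours. Wherever input pauses for much longer than a drug's half-life, little remains by the end of the pause, however accurately the daily ration was calculated.

The pause here is the day spent in the nest. If deer mice clear the drug quickly, I could log perfect consumption while missing afternoon pain, and then treat the resulting temperature records as normal recovery.

In C57BL/6J mice, meloxicam has a half-life of about 2.3 hours, and nocturnal drinking lets daytime levels sink beneath the estimated therapeutic range. Five days at 20 mg/kg/day can also cause gut lesions and serious illness, especially in females. Deer mice belong to another genus, so I can only suspect the same problems, but that's enough reason not to copy the regimen.

I'll ask our veterinarian about carprofen as a candidate, with surgery and early recovery covered separately. First we'll try it in unoperated animals of both sexes, sampling plasma at the ends of the dark and light phases on the first and last days. We'll look for effects on temperature and examine stomach and small-intestine sections even if the animals seem well. If evening levels collapse or lesions appear, I'll change the drug or route. Otherwise, I'll go on to confirm pain relief after implantation.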